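"No chemotaxis," a hurried reader might say, when neutrophils move outward through collagen little faster in a gradient than in uniform attractant. But the uniform control may hide a gradient of its own, possibly because attractant sticks to collagen.

"No sensitisation" can be equally mistaken in calcium imaging. Pretreated neurons may react to the mere addition of buffer, lifting a threshold based on that control above real drug responses. Each time, something counted as background includes a real response.

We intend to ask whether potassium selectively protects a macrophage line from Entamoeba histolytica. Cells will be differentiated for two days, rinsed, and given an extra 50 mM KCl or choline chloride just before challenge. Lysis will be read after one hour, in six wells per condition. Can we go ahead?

Match the parts:

- The trusted blank is uniform attractant, buffer or, here, choline.
- Its unintended effect is drift, excitation or, here, protection.
- The finding at risk is chemotaxis, sensitisation or, here, potassium selectivity.

Control salts are not inert against amoebae, though why is unclear. At 50 mM, choline can prevent much of the killing and make potassium look unremarkable. Swapping to sodium is no cure: on limited evidence it protects macrophages less than choline does, but it still protects.

Keep both, and test them beside KCl at doubling doses from roughly 1.5 to 50 mM, taking killing in unsupplemented medium as 100%. Fit half-inhibitory concentrations with confidence intervals, since choline's may overlap KCl's. Claim selectivity only if KCl's is reliably lowest, and potassium sulfate, at half the molarity, reproduces its curve.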